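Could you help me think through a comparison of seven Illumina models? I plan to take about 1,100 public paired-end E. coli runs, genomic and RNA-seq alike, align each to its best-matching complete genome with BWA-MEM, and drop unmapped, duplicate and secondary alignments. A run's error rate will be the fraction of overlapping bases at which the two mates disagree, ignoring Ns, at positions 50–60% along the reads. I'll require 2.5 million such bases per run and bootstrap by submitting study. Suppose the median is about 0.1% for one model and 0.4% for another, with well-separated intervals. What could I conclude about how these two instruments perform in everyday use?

The obvious reading is that the first model typically produces about a quarter as many base-calling errors at mid-read as the second. Because you resample whole studies, one prolific laboratory is unlikely to explain the separation.

The mix of library types could seem to undermine this, since RNA-seq adds reverse transcription errors and may be more common on one model. However, both mates are read from the same cluster. A base changed during reverse transcription or library PCR appears in both, so they agree and you count nothing. The same is true of real differences from the reference. Reverse transcription errors are also only on the rough order of 0.01% per base, against your gap of 0.3 percentage points. Library type could still affect base calling indirectly, through skewed base composition for example, but to create this gap it would have to raise errors severalfold in typical runs and be concentrated on one model. That is implausible for ordinary, randomly fragmented RNA-seq libraries.

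The straightforward reading therefore holds. As these instruments are actually used, with their customary read lengths and chemistry, the second has roughly four times the mid-read error rate. Either mate can cause a disagreement, so your figures correspond to roughly 0.05% and 0.2% per base read. These are medians, so report the spread as well, since a good run on the second model may still beat a poor run on the first.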